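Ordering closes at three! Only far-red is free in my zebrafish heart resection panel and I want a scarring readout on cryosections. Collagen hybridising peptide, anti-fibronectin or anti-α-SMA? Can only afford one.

Order the collagen hybridising peptide, since it is the only one of the three that detects scar collagen itself. Fibronectin mainly reports early provisional matrix, and α-SMA labels vessels while missing many collagen-producing zebrafish fibroblasts.

Check the label before paying, because the common fluorescein and Cy3 versions won't suit your channel. You need a far-red conjugate, or the biotin version with streptavidin-647, which you may be able to borrow. With biotin, block endogenous biotin too, as heart is rich in it.

1. For total collagen, heat the sections first, for example in citrate at 95°C for 10 to 20 minutes. The peptide binds only unfolded collagen, so unheated sections mainly show damage and remodelling. Heating kills reporter fluorescence, so use an adjacent section if your panel depends on that.
2. Dilute the peptide to about 10 to 20 µM, heat at 80°C for five minutes, cool on ice for 15 to 60 seconds and apply immediately, before it refolds.
3. Incubate overnight at 4°C, then measure positive area in the wound against an uninjured apex. The bulbus and valves are built-in positive controls, but exclude them from the measurement.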